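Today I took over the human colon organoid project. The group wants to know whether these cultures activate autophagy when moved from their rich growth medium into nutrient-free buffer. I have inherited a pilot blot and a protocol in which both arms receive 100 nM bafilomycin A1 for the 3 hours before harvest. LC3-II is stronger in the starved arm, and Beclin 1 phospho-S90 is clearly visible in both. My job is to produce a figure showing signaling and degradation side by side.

A lysate from bafilomycin-treated cells records their response to the drug as well as to their medium. Blocking the vacuolar ATPase can produce reactive oxygen species, and this routine exposure is enough to bring up phospho-S90 without any starvation. So I should not take the fed band as a sign of hungry organoid cores or a bad antibody. I also cannot use it as my baseline, since it could make the real response look small.

The essential change is to split each arm into treated and untreated wells. I will express phospho-S90 relative to total Beclin 1 and call that P. My signaling panel will show P(starved)/P(fed), with both values taken from untreated organoids. Beside it I will plot P(fed, treated)/P(fed, untreated) to show what the inhibitor does alone. What is known is qualitative and comes from cancer lines, so organoids could differ. I will not expect the starved, treated signal to be the sum of the two effects.

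Is the cause oxidative here? That idea has little evidence behind it so far. A side set of fed organoids will get 5 mM N-acetylcysteine for 1 hour, followed by bafilomycin or vehicle. Disappearance of the drug-induced band would support it. This must remain a side set, as the scavenger may affect autophagy itself.

For the degradation panel, I still need the inhibitor. Flux in each medium will be loading-normalized LC3-II in treated wells minus that in untreated wells. Could the extra phosphorylation push basal flux upward? It is plausible, given that an S90 phosphomimetic increases autophagy, but it has not been demonstrated. I will see whether p62 loss in untreated organoids agrees.

Should the inhibitor rival starvation as an S90 stimulus, I will look for a briefer pulse that accumulates LC3-II while leaving P near baseline. Any lingering doubt about the band calls for an S90A construct, which cannot be phosphorylated at that position.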